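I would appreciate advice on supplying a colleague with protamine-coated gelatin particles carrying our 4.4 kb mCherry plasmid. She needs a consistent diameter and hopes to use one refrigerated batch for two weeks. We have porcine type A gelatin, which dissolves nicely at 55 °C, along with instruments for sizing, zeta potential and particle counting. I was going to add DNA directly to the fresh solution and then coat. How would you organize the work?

Cool the gelatin to 37 °C before it touches the plasmid, and return to 55 °C only after the particles have formed. Going directly from dissolution to mixing tends to produce uneven particles with at least double the diameter.

Begin with a pilot in purified water at roughly pH 6. Hold plasmid at 100 µg/mL and several gelatin solutions of 2–10 mg/mL at 37 °C. Add DNA to gelatin, volume for volume, and vortex for one minute at top speed. Select a formulation just positive or negative of neutrality that measures 150–200 nm with polydispersity around 0.2. Reproduce it exactly, as a neighboring ratio could be neutral and aggregate.

Give the production batch four heating and chilling cycles, each comprising 30 minutes at 55 °C and 5 minutes at 0 °C. No chemical crosslinker is required. Then coat it and refrigerate at 4 °C.

Cycled, coated particles can hold their size for weeks, whereas uncycled ones may grow within days. The evidence is narrow and covers only 30:1 gelatin to DNA, so retain an aliquot and size it throughout her two weeks.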